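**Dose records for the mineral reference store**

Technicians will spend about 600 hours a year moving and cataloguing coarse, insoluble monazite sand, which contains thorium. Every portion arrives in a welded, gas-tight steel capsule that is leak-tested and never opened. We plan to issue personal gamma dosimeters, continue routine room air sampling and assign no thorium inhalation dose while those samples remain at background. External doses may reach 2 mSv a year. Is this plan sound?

1. Establish whether staff can inhale the material. When workers breathe coarse, insoluble thorium dust, bioassay can imply several times the intake assigned from group air samples. Here the sand stays inside welded capsules, so there is no dust intake to underestimate.

2. Keep the leak tests and air checks, because they confirm containment.

3. Take doses from the dosimeters. The 2 mSv comes from external radiation, which urine analysis cannot measure.

4. Adopt the plan as written, without bioassay, and reassess only if a capsule is damaged or opened.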